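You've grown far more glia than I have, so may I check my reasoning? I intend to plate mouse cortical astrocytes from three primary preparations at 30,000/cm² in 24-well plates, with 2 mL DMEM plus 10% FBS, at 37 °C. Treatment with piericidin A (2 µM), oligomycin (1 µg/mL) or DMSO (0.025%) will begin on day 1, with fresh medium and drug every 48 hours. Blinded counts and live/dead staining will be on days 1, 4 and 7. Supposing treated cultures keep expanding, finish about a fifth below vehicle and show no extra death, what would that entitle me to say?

I picture an astrocyte just after dosing. Its mitochondrial ATP production falls within minutes and glycolysis speeds up, which these cells manage well. Could respiration return before the next feed? Serum and plastic will take up some of each hydrophobic drug, but 2 µM piericidin and roughly 1.3 µM oligomycin are far above their nanomolar potencies. Probably 90% or more would have to disappear within each 48 hours, with only about 57,000 starting cells to clear 2 mL. Both bind tightly, so a brief medium change offers little respite either. Recovery seems unlikely, and oxygen consumption measured at the end of an interval would document that.

Would the cell then run short of sugar? At a rough 0.5 pmol per hour, even 150,000 cells use under 4 µmol between feeds, against 11 µmol in low-glucose DMEM or 50 in high-glucose. I therefore expect it to be both fed and inhibited when counted.

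I think you could say that these cultured astrocytes survive and keep proliferating through six days of complex I or ATP synthase inhibition, with a modest reduction in yield, so oxidative phosphorylation is largely dispensable for their growth in this medium. Finishing a fifth lower amounts to only about a third of a doubling lost, consistent with slightly slower division. Glycolytic compensation is the likely explanation, although counts don't measure it, and I wouldn't extend the claim to other mitochondrial functions or to astrocytes in the brain.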